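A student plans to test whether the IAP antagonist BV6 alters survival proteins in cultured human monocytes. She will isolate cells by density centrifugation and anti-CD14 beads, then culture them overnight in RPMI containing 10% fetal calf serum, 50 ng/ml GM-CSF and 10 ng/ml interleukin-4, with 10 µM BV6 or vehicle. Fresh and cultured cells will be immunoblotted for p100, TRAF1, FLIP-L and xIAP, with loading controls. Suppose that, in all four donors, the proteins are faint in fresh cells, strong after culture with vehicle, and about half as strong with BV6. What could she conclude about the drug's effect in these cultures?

My first thought is that GM-CSF and interleukin-4, along with adherence and serum, could drive the rise from faint to strong. They probably do contribute, but both cultured arms receive them. That prevents me from assigning the rise to any one ingredient, while leaving vehicle as the correct baseline for BV6.

Could something run out unevenly? At roughly a million cells per ml, I get about 3 nM GM-CSF and 0.7 nM interleukin-4, or around two million and four hundred thousand molecules per cell. Receptors number roughly hundreds to thousands per cell, so even repeated uptake is unlikely to exhaust either overnight. BV6 supplies roughly six billion molecules per cell, far more than its targets. It typically triggers cIAP loss within minutes to an hour, whereas these proteins accumulate over many hours, so it acts throughout most of their induction.

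That long exposure also leaves time for downstream effects, and 10 µM BV6 can kill monocytes. Simple cell loss would not halve bands normalised to loading controls. However, dying cells can cleave FLIP-L, TRAF1 and xIAP while retaining much of their actin. If about half the loaded material came from cells that had lost or never induced these proteins, that could give the whole difference, which is plausible at this dose. Similarly, p100 can fall because IAP antagonism promotes its processing to p52. These would be real consequences of the drug, but they limit what I can say about mechanism.

She can conclude that, in these cytokine-supplemented overnight cultures, BV6 leaves all four full-length proteins at about half their vehicle levels, blunting their net accumulation during culture. The cytokines do not undermine that comparison. To claim specifically that BV6 suppresses their synthesis in living cells, she would need viability measurements, p52 and cleavage-product blots, and ideally earlier samples or transcript levels.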